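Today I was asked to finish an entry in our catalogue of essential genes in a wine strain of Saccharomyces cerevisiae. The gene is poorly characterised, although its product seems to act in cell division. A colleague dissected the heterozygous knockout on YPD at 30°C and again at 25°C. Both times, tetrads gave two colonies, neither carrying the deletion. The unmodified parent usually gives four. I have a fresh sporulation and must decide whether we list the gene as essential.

What catches my eye is that the temperature changed but the medium never did. So far, I know only that these spores fail on YPD. In W303, spores lacking the cytokinesis gene HOF1 also die on YPD at 25°C, although most grow on synthetic glucose medium at that temperature. That is one gene in one background, and nobody knows the mechanism, so it may not carry over. Still, I can't assume that rich plates gave our mutant its best chance.

First, I'll make synthetic complete agar with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements. I'll leave out any selection so that the wild-type sisters can show that the plates work.

Then comes the decisive part. I'll digest the fresh asci as usual and dissect directly onto both YPD and synthetic plates, incubating some of each at 25°C and some at about 20°C. Using one sporulation keeps spore quality out of the comparison. I'll inspect them over four to seven days and give the cooler plates longer if needed.

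I'll genotype everything that grows, however tiny, and divide mutant colonies by wild-type colonies for each condition. Equal survival would give about one, and I'll adopt whichever condition comes closest.

If that is synthetic medium, the segregants will stay on it, at the same temperature, for patches, marker checks, crosses and freezer cultures. A thoughtless overnight in YPD could undo the rescue. I'll quickly freeze several independent isolates of typical size and distrust any lone thriving colony, which might have adapted or gained a suppressor. Before calling their division normal, I'll examine them in both media.

Reproducible recovery of verified knockouts would mean that the gene is required only under some conditions. If none appear, I'll record the deletion as inviable under the media and temperatures tested.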